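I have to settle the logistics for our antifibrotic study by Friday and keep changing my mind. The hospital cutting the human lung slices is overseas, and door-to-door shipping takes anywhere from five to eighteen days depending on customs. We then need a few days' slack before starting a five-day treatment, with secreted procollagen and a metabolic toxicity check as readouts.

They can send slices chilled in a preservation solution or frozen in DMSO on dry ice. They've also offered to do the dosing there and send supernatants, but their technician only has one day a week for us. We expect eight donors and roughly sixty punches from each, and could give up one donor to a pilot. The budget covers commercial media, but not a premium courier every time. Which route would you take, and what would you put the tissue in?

I'd have them frozen and shipped on dry ice, subject to your pilot. Eighteen days plus slack means about three weeks of chilled storage, varying by donor. Freezing costs some viability and metabolic activity, but that cost is more consistent, and you can bank donors and pay for just two premium shipments.

TiProtec is the chilled solution I'd choose, but ask for it without the iron chelators deferoxamine and LK 614. They make little metabolic difference to lung slices up to two weeks, but by three they can roughly halve the activity your toxicity check relies on, while live/dead staining looks no worse. Even without them, the fibrotic response beyond two weeks is uncertain.

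The main risk with freezing is running out of dry ice, since ordinary boxes last only a few days. Get replenishment during customs holds confirmed in writing, or hire a nitrogen dry shipper rated for at least three weeks. Include a logger and clear the import paperwork beforehand.

Use DMEM/F12 with 10% DMSO, or a commercial equivalent such as CryoStor CS10, favoring whichever the hospital already has working. Freeze three or four punches per 1 mL vial at about 1 °C per minute, then store in nitrogen vapor. Thaw quickly at 37 °C, wash out the DMSO and allow 24 to 48 hours of recovery before dosing.

Split the pilot donor into twenty frozen punches, twenty chilled for about a week and twenty chilled for three weeks, sending that shipment by premium courier too if you can. In each arm, compare vehicle, TGF-β1 at 5 ng/mL, and TGF-β1 plus an ALK5 inhibitor or nintedanib, with six punches each and two killed controls. Include about 50 µg/mL ascorbate to support procollagen secretion. Judge on a clear, inhibitable procollagen response and a metabolic signal that holds through day five. The chelator effect may depend on how you rewarm, so hold any spare punches with chelators for three weeks and compare their metabolic signal.

If the three-week chilled punches perform as well as frozen, switch to chelator-free TiProtec in packaging that holds 2 to 8 °C throughout, and start every donor at the same storage age. That is also the better route if you can't guarantee frozen transit. Dosing overseas is the last resort, because one technician day a week can't cover a five-day treatment and the toxicity assay. If both shipping routes fail, put the courier money into extra technician hours.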